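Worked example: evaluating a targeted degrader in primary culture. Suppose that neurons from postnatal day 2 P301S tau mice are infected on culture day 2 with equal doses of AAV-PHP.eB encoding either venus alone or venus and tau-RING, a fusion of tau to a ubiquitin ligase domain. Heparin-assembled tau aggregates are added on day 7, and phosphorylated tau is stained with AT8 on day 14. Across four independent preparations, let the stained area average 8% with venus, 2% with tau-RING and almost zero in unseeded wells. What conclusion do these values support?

The fall from 8% to 2% is a 75% reduction in AT8-positive area. The nearly blank unseeded wells show that the signal depends on seeding, so ordinary tau phosphorylation contributes little.

Stained area could also fall if neurons died. Both groups receive the same capsid and dose, however, so general vector toxicity is matched. Tau-RING itself would have to eliminate roughly three quarters of the neurons or their processes, or selectively kill those developing aggregates. Loss on the former scale would be conspicuous in the venus channel, and nothing given suggests selective killing. Because the ligase is activated by clustering on assemblies, reduced aggregation is the likelier explanation. A neuronal count in the same wells would confirm survival.

Timing sets the scope of the claim. The vector is added five days before the seeds, so the fusion can intercept assemblies as they form, and removal of established inclusions is not tested.

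The values support the conclusion that tau-RING expression reduces seeded, AT8-positive tau pathology by about 75% in primary P301S neurons, relative to venus alone, seven days after seeding. This is consistent with targeted degradation, although demonstrating that mechanism would require a comparison with a ligase-inactive fusion.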